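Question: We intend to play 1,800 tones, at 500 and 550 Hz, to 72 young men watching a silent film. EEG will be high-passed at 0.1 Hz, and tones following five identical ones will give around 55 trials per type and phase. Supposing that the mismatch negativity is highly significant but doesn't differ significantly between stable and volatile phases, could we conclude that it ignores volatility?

Best answer: You would be using success at detecting a large effect to vouch for a test of its variation. Those need different amounts of data, because splitting observations and contrasting the contrasts raises the uncertainty just as the target gets smaller.

Your interaction carries roughly double the error of your pooled mismatch. With 55 drifting epochs per cell, a real stable-phase advantage can go undetected beside a beautiful difference wave, so your conclusion could be a false negative.

Register a minimum of two identical predecessors as your main analysis, for standards and deviants alike, covering central electrodes around and just before 200 ms. Then compare effect sizes and confidence intervals with the five-tone version. A similar estimate with a wider interval under five suggests low power. Argue for negligible modulation only if the two-tone interval excludes effects large enough to matter.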